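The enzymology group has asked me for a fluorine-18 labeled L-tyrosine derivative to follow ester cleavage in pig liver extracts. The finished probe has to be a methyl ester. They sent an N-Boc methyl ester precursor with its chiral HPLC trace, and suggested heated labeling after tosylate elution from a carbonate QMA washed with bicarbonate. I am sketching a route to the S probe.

Their route would probably hand the enzymes a near racemate. Tosylate sweeps base from the cartridge, and washing with bicarbonate adds more, so I will use water alone. Protection appears to count for much more: tert-butyl esters resist alpha deprotonation fairly well with Boc and almost completely with trityl. I will therefore label the N-trityl tert-butyl ester, deprotect, and make the methyl ester afterward. That route is unvalidated, so I must compare starting and final enantiomeric excess using chiral methods that demonstrably separate the racemates.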